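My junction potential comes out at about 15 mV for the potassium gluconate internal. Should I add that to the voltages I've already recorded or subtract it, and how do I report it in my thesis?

Subtract it. With potassium gluconate inside and the pipette zeroed in an ordinary saline bath, the true membrane potential is the recorded value minus 15 mV. A resting potential of −55 mV becomes −70 mV, and a holding command of −60 mV becomes −75 mV.

1. Check that the correction wasn't already applied in the amplifier or acquisition software, so you don't do it twice.
2. Correct all absolute voltages in both current and voltage clamp, including spike threshold, spike peak, reversal potentials and half-activation voltages.
3. Leave differences alone, so spike amplitude, step size and shifts with treatment stay the same, as do input resistance and rheobase.
4. Apply the correction once in your analysis script, keeping the raw files untouched, and update figure axes and protocol descriptions to match.

In the methods, give both solution compositions and write something like: "The liquid junction potential was calculated as 15 mV using [software] at [temperature] and subtracted offline. All reported membrane potentials are corrected."

When comparing your values with published ones, check whether the authors corrected theirs. Many don't, which can make your cells look 10 to 15 mV more hyperpolarised.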